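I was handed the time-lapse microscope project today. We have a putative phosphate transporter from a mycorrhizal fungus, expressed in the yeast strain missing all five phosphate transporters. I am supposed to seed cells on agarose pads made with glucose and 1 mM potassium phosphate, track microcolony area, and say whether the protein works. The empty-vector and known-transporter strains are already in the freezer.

What would I conclude if the cells just sat there? The protein might be inactive, or it might import too little to keep a cell dividing. These pads make it responsible for the entire phosphorus supply, and magnification does not ease that burden.

I need the cells ticking over on something else. This strain can live on glycerol-3-phosphate, so I will pregrow it with 1 mM, wash, and give it four hours without phosphorus to draw down its stores. Then I will use four kinds of pad: no phosphorus, 1 mM phosphate, 1 mM glycerol-3-phosphate, and both together. Both controls go on every kind.

The empty vector will divide on supplemented pads, so my readout must be how much faster the candidate expands. If it leads with both sources, and that lead shrinks without phosphate, I will suspect weak transport even if phosphate alone gives nothing.

I do not know that this dose suits pads, so I will first check that my controls separate. A firm claim will need radiolabeled phosphate uptake.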